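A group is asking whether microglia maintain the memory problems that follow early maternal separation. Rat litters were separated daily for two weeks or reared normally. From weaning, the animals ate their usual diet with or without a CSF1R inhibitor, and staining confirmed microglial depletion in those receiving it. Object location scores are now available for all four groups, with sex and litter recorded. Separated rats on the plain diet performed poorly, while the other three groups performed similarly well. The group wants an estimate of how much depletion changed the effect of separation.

Start with what produces the difference between the two control groups. Their separated mean minus their normally reared mean is D(control) = S + X, where S is the effect of separation and X is any interaction between separation and the control treatment.

X is a concern when newborns receive empty liposomes as the control for clodronate. Microglia engulf the particles, and anesthesia and injection are further challenges, so depletion might prevent a deficit that delivery helped produce. Separating S from X then takes saline and uninjected animals under both rearing conditions.

These controls simply ate their usual food. They are already untreated animals, so X = 0 and D(control) estimates S directly. The four existing groups are sufficient.

Calculate the same difference among inhibitor-fed rats, and then take I = D(inhibitor) − D(control). Obtain its confidence interval for each sex from a rearing-by-diet model with litter as a random effect. With higher scores meaning better memory, a negative D(control) and a clearly positive I show that treatment reduced the deficit. This supports a microglial role in maintaining it, with the ordinary qualification that CSF1R inhibitors also affect other macrophages.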